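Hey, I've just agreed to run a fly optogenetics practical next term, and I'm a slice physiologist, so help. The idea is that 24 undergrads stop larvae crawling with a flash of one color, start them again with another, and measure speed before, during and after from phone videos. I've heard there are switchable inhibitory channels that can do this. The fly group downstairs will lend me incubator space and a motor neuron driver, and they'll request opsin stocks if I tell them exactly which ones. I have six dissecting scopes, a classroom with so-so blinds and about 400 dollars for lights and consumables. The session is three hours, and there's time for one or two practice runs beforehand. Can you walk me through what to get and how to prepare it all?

Ask for UAS-Aion, a chloride channel opened by blue light and closed by orange, which works in larvae (try Peter Soba's lab). Specify 5xUAS-Aion-ts-mScarlet-ER, since the stronger 20xUAS version can impair behavior before any light. Also request UAS-GtACR2 as a dependable fallback: larvae stop during blue light and recover afterward. OK371-GAL4 is a suitable driver.

Budget about $200 for six blue (470 nm) and six amber (590 nm) high-power LEDs with heatsinks and current drivers, $100 for all-trans retinal, and the rest for agar, dishes and red lamps. Unlike slices, larvae need added retinal.

Get stocks two months ahead. Five days before each session, start egg laying at 25°C in a dozen vials, each with about 15 virgin driver females and five opsin males. Use food containing 0.5 mM retinal, wrap the vials in foil, and raise driver-only and opsin-only controls alongside.

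Daylight and phone screens can switch Aion on, so work under cardboard hoods with dim red light. In practice runs, first check that unlit larvae crawl as fast as controls. If they stay slow after amber and better shading, try a weaker driver or the fallback. Then start with five seconds of blue and 10 to 30 seconds of amber, adjusting distance and duration until switching is reliable.

Have groups of four film rinsed third instars on 2% agar beside a ruler, for 30 seconds each before blue, after blue and after amber. Allow 30 minutes for briefing, 90 for recording and 60 for measuring speeds, and save your practice videos in case a group gets nothing.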